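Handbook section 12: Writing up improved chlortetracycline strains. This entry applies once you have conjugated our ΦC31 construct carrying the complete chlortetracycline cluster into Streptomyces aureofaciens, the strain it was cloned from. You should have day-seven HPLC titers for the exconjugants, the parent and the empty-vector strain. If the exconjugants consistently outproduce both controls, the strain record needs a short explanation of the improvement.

People usually write "increased gene dosage", overlooking that the added cluster also has a new chromosomal neighborhood. One moved copy can equal two, or gain nothing.

1. Delete the native cluster and confirm production stops, so it cannot contribute.
2. Integrate one verified copy at the ΦC31 site, so only location changes.
3. Ferment independent clones beside your existing strains to avoid batch differences.
4. Credit dosage if they match the empty-vector strain. If they match the two-copy strain, relocation suffices.

Findings differ between labs, so test every background.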